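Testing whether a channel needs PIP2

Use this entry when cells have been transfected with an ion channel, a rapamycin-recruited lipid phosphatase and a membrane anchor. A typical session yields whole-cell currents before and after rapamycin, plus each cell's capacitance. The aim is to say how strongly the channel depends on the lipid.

1. Prepare matched cells with dead phosphatase plus anchor, because unrecruited enzyme is active and can nearly erase sensitive currents.
2. Pick cells by fluorescence, since demanding large currents hides that loss.
3. Record without rapamycin two minutes after break-in, so dialysis is comparable.
4. Divide by capacitance and compute 1 − (mean active density / mean dead density). This loss varies among channels and labs, so measure yours.
5. Trust after/before ratios only if baselines agree. Otherwise report the shortfall, because ratios cover only what survived.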